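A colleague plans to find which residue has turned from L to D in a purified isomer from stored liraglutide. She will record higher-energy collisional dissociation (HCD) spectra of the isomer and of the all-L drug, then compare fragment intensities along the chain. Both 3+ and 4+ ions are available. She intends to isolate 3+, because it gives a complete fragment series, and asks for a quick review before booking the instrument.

She should isolate 4+. In liraglutide, 3+ fragments completely without revealing the site, whereas 4+ shows a single central D-residue as a gain in nearby doubly charged y ions. Coverage is therefore the wrong test of a precursor. The right test is whether it distinguishes a known central epimer from the all-L form. Even at 4+, a flat comparison cannot exclude a D-residue, since sites near the ends can go unmarked. Approve the plan with 4+ substituted, and require synthetic epimers to confirm any position she proposes.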